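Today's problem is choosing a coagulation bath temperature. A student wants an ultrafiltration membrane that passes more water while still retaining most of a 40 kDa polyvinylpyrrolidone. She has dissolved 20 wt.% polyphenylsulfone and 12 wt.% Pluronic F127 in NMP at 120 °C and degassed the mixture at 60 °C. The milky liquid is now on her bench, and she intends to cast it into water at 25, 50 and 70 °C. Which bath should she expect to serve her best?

Chill the sealed flask to about −16 °C, then let it return unaided to 20–25 °C before casting anything. That milkiness means two phases, so her films could differ before they ever touched water. You might reach for the hotplate, but this mixture separates on heating, and it is two-phase from 20 °C to roughly the solvent's boiling point. The cold cycle homogenizes it, and separation resumes slowly enough to permit casting.

She should gently remix any layers first and ignore gelling in the freezer. The necessary hold is unknown, so she can start with overnight and extend it if haze survives. Once the liquid is transparent and free of lumps, she should cast promptly with unheated glass and blade, watching a spare sample for returning cloudiness.

Now we can choose the bath. At her loading, hotter water generally raises flux, at best nearly doubling it, while costing roughly five to ten points of rejection. The evidence is narrow, so she should measure both and take the highest flux that meets her retention target.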